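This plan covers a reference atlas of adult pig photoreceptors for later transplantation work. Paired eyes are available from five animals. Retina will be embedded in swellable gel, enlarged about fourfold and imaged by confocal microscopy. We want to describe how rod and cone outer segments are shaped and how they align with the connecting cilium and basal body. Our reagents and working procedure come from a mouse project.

Fix one eyecup from each initial pair in 4% paraformaldehyde for 3 hours, then 2% for 24 hours, and give its partner the mouse treatment of 4% for 15 minutes. In dogs, brief fixation distorts outer segments, while the longer schedule preserves them better without detectably limiting expansion. That evidence is limited and may not transfer to pigs, hence the pairing.

Process matched 5 mm punches of neural retina identically through anchoring and gelation, retaining SDS denaturation for 90 minutes at 95°C. Then assess three things separately.

1. Score breaks and swelling using rhodopsin and cone arrestin, with unexpanded sections as the standard. Tubulin alone would miss this damage.
2. Calculate final over initial gel diameter, looking for roughly 4.2. Divide connecting cilium acetylated tubulin width by 201 nm, looking for roughly 3.8, assuming this mouse width applies.
3. Verify that centrin is inside the axoneme, CEP290 is outside, and every antibody gives usable signal.

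Adopt long fixation for the atlas if it improves shape and passes the other checks.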